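When focused ultrasound ablates exposed brain under optoacoustic imaging at 780 nm, the focal signal rises and then turns downward while sonication continues. Surrounding tissue tends to plateau, and sometimes gains more signal than the core. Looking for the largest gain, or a steepening rise that peaks at switch-off, can therefore miss the lesion core. This holds in ex vivo mouse brain, with very limited support in living sheep. Results differ between labs, so check it in your own setup.

One possible explanation is that coagulation increases scattering and starves the core of light. Cavitation or mechanical disruption could also lower the signal. The turn comes within seconds, but its timing varies between preparations, and it isn't established that damage begins then.

First, record core, surrounding and unsonicated traces at a few sites, including one heated too gently to cause damage, and compare them with histology. Unsonicated regions should stay flat, and only lesioned sites should turn downward before switch-off.

A workable analysis for 20 s sonications uses the trace's shape:

1. Record 10 s of baseline and compute each voxel's relative change from its baseline median. Discard voxels that fall from the start, but keep those that rise and then fall.
2. Average the traces in concentric ellipsoidal shells shaped like the acoustic focus.
3. Fit an exponential heating curve to each shell, using only the sonication period, because cooling also lowers the signal. Flag poor fits, starting with R² < 0.95. Confirm that each flagged trace rose above noise before its rise was interrupted, since flat traces also fit poorly.
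4. If motion disturbs the traces, try flagging 250 µm shells whose time derivative drops below −5% per second during sonication, although this rule rests on very little. Calibrate either cut-off against histology.
5. Report a volume range from the inner and outer lateral radii, r, of the outermost flagged shell. Use V = (4/3)πhr³, where h is the ratio of axial to lateral focal width.

The lesion extends into shells that only plateau, so don't take the outermost clear downturn as its edge. Even the fitted estimate is coarse and often falls one shell short, so an unflagged shell may still be damaged. Whether the pattern holds at other wavelengths or in other organs is open, as is whether harmless heating also produces a turn.

If downturns match lesions in your setup, locate lesions by the interrupted heating curve. If lesions form without a turn, or turns occur without lesions, do not rely on it.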